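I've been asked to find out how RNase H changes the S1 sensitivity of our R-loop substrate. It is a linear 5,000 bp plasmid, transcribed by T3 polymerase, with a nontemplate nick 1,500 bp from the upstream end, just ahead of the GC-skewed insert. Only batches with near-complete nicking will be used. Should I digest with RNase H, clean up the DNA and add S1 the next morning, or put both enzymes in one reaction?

Leftover unnicked plasmid would be the usual concern, but the batch requirement disposes of it. What separates these options is the wait between removing something and probing what remains. That hardly matters if a structure snaps back at once. It matters a good deal if a released strand gets caught in another pairing and escapes slowly, because the answer then depends on when I look.

My displaced strand is cut at one end, so it can peel away and pair with itself, probably in ordinary hairpins. While the RNA is present, the template is protected. Once it goes, some 100–200 nucleotides lie open until the flap returns, if it ever does. The lifetime of those gaps is unknown. A cleanup and a night's wait might let them close, and I would report that RNase H simply restores the duplex, having missed the stage at which it makes the DNA easier to break.

I'll put both enzymes in together, which is also the only arrangement known to give this cleavage. First I'll find an S1 dose that barely touches nicked, untranscribed DNA, and I'll include unnicked, untranscribed, single-enzyme and no-enzyme controls. Any sequential digests will use several delays, with a simultaneous reaction beside them. In that reaction I expect RNase H to increase cutting, giving a crisp 1,500 bp fragment that ends at the nick and a downstream smear near 3,300–3,400 bp.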